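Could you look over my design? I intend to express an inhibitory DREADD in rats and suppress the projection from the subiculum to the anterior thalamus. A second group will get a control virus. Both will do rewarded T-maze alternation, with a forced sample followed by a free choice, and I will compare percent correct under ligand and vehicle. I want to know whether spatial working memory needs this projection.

Add trials on which the maze turns between sample and choice. Inhibiting this pathway impairs those trials while leaving ordinary alternation without a clear deficit. If the rats are getting by on the arms' own features, cleaning will not be enough, as texture and appearance survive it.

Use a rotatable cross maze, blocked to form a T, within sight of room landmarks. Train eight trials daily for at least 12 standard days and four rotation days, matching delay and handling.

For a rotated trial, start the rat from the south and force it east or west for a reward. Remove it, then turn the maze 90° or 180°, varying angle and direction unpredictably. Block whichever arm now points north, release from the south, and reward the side of the room opposite the sample.

Test both groups on both versions under ligand and vehicle, counterbalancing the orders. Examine virus by drug within each version, and require the three-way interaction with task before claiming specificity. Put both versions into your training schedule now.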